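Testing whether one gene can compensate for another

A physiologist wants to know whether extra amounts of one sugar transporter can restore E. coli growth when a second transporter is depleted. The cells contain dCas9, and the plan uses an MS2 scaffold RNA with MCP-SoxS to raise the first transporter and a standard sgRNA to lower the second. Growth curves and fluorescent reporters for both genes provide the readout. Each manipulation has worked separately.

Guides in one cell draw on a common supply of dCas9, and they need not draw equally. A standard sgRNA appears to capture the protein more effectively than an MS2 scaffold RNA. Its mere expression can therefore cancel much of the activation, and a failed growth rescue may only mean that the replacement transporter was never raised.

The remedy is to build both guides on one scaffold, such as b2 with a single 3′ MS2 hairpin, and let location set their roles. A site roughly 81 bases before the transcription start activates. A site downstream of the promoter represses, although SoxS is recruited there too. Express enough MCP-SoxS to serve both, and keep guide levels modest with little leak.

The mechanism is inferred, and not every laboratory encounters the effect, so it should be tested in the strain at hand. Record both reporters under all four induction combinations, then substitute a repressing guide with no genomic match. Inducing it should not diminish activation. If it does, lower guide expression and reconfirm the knockdown before interpreting growth.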